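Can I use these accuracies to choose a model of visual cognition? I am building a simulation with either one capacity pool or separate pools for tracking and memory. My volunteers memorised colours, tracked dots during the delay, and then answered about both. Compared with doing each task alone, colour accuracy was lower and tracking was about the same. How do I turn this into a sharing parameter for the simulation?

Best answer: Normally one would fit the parameter to the two accuracy drops, but yours may encode your trial order. Memory had to outlast tracking, which volunteers could prioritise. That can hide a tracking cost even with matched difficulty and tracking answered first, so a shared pool could masquerade as separate ones.

Collect new data before fitting. Present the colours and target cues at once for about 1.2 seconds, and run the motion while the colours are hidden. Display the dot probe and colour probe at the same moment. Only afterwards, request a single randomly selected answer, which also prevents one response from disturbing another.

Calibrate both tasks to about 70% correct, keep single-task displays identical, and gather roughly 250 responses per task and load per person. Fit your model to each person's two costs, each calculated as ln[s/(1−s)] − ln[d/(1−d)], where s and d are single and dual accuracy.

Mutual costs support some sharing, but do not assign it to storage, since encoding may compete too. The supporting evidence is thin, so check that individuals agree before pooling.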